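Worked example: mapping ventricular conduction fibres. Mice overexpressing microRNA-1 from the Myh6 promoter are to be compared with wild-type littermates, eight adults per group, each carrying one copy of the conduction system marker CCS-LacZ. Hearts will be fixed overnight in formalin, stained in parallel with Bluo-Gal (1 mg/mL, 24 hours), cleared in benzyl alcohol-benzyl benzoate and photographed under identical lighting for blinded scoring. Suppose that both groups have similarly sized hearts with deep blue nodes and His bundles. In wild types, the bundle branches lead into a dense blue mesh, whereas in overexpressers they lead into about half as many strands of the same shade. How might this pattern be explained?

The telling detail is that the remaining strands are as blue as those in wild types. Bluo-Gal reports β-galactosidase activity, so fibres could seem to vanish if overnight fixation had inactivated the enzyme, substrate had penetrated poorly, or microRNA-1 had turned down the reporter. A general loss of signal, however, should leave paler strands that fade towards invisibility. Here their shade is unchanged, and the nodes and His bundles stain deeply in both groups. The hearts are also similar in size, carry the same reporter dose and were processed together, so staining differences are an unlikely source of a twofold gap.

The straightforward explanation is that excess microRNA-1 produces a sparser Purkinje network, with about half the normal number of peripheral strands, while leaving the central conduction system grossly intact. Because microRNA-1 restrains cardiomyocyte proliferation, reduced expansion of the trabecular cells that give rise to Purkinje fibres is a plausible mechanism, although adult hearts show the outcome and not how it developed.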